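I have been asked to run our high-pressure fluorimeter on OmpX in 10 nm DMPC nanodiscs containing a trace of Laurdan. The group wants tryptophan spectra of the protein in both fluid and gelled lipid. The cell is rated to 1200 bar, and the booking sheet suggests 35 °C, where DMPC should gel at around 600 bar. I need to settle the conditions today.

I should run near 25 °C and locate the transition in the loaded discs themselves. One small barrel can delay gelation by about 600–650 bar, much like 10 °C of warming, and that applies whichever instrument is watching.

My estimate is P ≈ 60 bar/°C × (T − 25 °C) + 625 bar. At 35 °C it gives about 1225 bar, just beyond the cell's rating. At 25 °C the midpoint falls near the middle of my range, and loaded discs should still start fluid.

That offset comes from a single system, so I will record Laurdan spectra of loaded and empty discs every 100 bar, waiting 15 minutes each time. I want a sigmoidal rise in generalized polarization that moves to higher pressure on warming and vanishes with a low-melting unsaturated lipid.

The loaded curve will decide how I label the tryptophan spectra. Even above its transition I will write "outer lipids gelled", because simulations suggest that the two shells nearest the protein stay largely disordered.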